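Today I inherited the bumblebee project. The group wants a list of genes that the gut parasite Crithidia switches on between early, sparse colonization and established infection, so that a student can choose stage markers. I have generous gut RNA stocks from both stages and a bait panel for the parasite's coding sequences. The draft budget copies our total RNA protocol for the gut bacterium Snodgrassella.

Copying the bacterial protocol would be routine, but it could give me false stage markers. Eukaryotic capture from total RNA may leave just 20-30% of parasite-mapped reads countable amid multimapping rRNA. Sparse samples fare worst, so weak genes could look switched off early.

I'll poly(A)-select both stages before capture, expecting about half to count. Reports are inconsistent, so I'll measure rRNA in my sparsest sample with multimappers included. Depth will be wanted counts divided by both the parasite-mapped and coding fractions, plus duplicates. I'll shortlist markers only once detection plateaus on subsampling.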